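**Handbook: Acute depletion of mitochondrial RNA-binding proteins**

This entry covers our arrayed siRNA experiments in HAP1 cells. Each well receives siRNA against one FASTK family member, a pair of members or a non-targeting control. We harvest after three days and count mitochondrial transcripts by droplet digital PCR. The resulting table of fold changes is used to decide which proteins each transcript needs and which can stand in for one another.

1. **Profile the untreated stock before ordering siRNAs.** Measure all six members by RT-PCR and immunoblot. This is the essential step, because wild-type HAP1 can have no detectable FASTKD2. Its siRNA would then remove nothing, while wells targeting one relative would be short of two members. Reports from different laboratories conflict, and nobody knows how common the absence is, so test the cells you will actually plate.

2. **Make a blank lane interpretable.** Run an expressing line alongside, using 143B for FASTKD2. Load enriched mitochondria as well as whole-cell lysate, and probe a mitochondrial loading control. These controls separate absence from poor detection. Independent siRNAs cannot substitute, since they all enter the same cells.

3. **Move absent targets to another system.** Use an expressing line, or compare an introduced copy with empty vector. Otherwise, a silent gene will be scored as unnecessary.

4. **Record absent relatives with every result.** Compensation claims apply only to expressed members. To study loss of the target alone, restore the missing relative in both control and depleted cells, or use a line with both proteins. A weaker depletion effect after restoration supports compensation. The size of any bias is unknown until measured.

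5. **Blot again at harvest.** Cover the family and processing factors such as MRPP1 and ELAC2. Losing one member can push another down or up, making part of the effect indirect. Check that an siRNA-resistant rescue construct reverses these shifts too.

6. **Compare single and paired depletions for each transcript.** Assay precursors across their junctions and confirm mature species by northern blot. Relatives can cooperate on one RNA and oppose each other on another, which averaging would conceal.

7. **Measure translation before reporting lost function.** A scarce mRNA can still support normal protein synthesis.

When every member is expressed and only the target changes, read the fold changes in the ordinary way.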